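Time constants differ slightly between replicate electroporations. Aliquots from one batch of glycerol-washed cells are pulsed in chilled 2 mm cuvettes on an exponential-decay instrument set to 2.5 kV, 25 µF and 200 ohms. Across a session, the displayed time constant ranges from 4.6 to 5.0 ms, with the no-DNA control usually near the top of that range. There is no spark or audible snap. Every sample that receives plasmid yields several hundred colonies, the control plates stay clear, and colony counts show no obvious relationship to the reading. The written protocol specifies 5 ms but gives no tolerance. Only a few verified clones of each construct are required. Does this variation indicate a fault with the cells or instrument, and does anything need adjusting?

No, nothing is faulty and nothing needs adjusting. Readings of 4.6 to 5.0 ms are normal for well-washed cells at these settings.

The protocol's 5 ms is simply the nominal value of 200 ohms multiplied by 25 µF. Your sample conducts a little current too, which shortens the pulse. Plasmid preps add a trace of salt, explaining why the no-DNA control usually reads highest, and small differences in volume and temperature add scatter.

I would only investigate if readings fell below about 4 ms, samples arced or colony counts dropped sharply. In that case, use less DNA solution or desalt it, and give the cells an extra wash if the control also reads low.

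With clear controls and hundreds of colonies, go ahead and pick three or four per construct to verify.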